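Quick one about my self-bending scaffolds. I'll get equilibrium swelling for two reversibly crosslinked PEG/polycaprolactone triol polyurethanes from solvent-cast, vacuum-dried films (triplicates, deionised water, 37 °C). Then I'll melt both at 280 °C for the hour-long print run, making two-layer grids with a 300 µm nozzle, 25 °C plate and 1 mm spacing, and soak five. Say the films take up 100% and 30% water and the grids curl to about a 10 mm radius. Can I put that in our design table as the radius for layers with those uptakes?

No. The 10 mm radius would be real for those grids, but you can't assign it to layers with 100% and 30% uptake, because the printed layers are unlikely to be the same materials as your films.

Printing by itself wouldn't worry me much. Pores and thin filaments mainly change how quickly water gets in, and a reversible network that reforms after cooling should reach about the same uptake per gram. The trouble is an hour at 280 °C. Urethane bonds start to dissociate at roughly 200 °C, and at your temperature there is ample time for substantial chain cleavage and irreversible side reactions. PEG will also oxidise if any air is present. Cooling won't restore the original network, and the cast films never had that treatment.

Bending depends on the swelling mismatch, the layers' relative stiffness and their thicknesses, and degradation can change the first two considerably. Losing crosslinks tends to increase swelling and soften a layer, whereas leaching of PEG-rich fragments or new permanent crosslinks can reduce uptake. The two formulations needn't shift equally, so you can't count on the errors cancelling. Grids printed late will also have cooked longer than the early ones.

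I'd print at the lowest temperature that opens the reversible crosslinks and gives good flow, roughly 120 to 150 °C if they are furan-maleimide adducts, and keep the time in the barrel short. Then print single-material samples at the start and end of the run, and measure their uptake, dimensional swelling and dry mass lost on soaking. Remeasure the radius on grids from that run, and enter it against those printed-layer values, with the layer thicknesses and print conditions.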